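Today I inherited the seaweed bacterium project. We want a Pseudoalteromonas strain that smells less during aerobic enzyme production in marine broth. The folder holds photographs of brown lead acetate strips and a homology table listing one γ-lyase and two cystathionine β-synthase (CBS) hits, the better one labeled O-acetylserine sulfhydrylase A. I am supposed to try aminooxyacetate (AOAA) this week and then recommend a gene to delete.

The label O-acetylserine sulfhydrylase A catches my eye, because that is CysK, which consumes sulfide to make cysteine. Our strips show only what escapes consumption. Deleting this supposed CBS could therefore make the smell worse. AOAA attacks its pyridoxal phosphate cofactor, so I expect darker strips as long as the γ-lyase keeps running. Neither nutritious broth nor a small dose is a reason to discount that.

I'll classify the other hit by its reaction too. Then I'll compare untreated cultures with 50 μM AOAA and, separately, 7.5 mM propargylglycine to inhibit the γ-lyase. I'll expose 2% lead acetate strips for about 20 hours, or less if controls approach black, and confirm with methylene blue, normalizing both to cell density.

The AOAA rise is known from just one species, with CysK as the inferred target, so I need my own check. Deleting cysK should raise H₂S, complementation should reverse that, and AOAA should add little in the mutant. If that holds and propargylglycine lowers staining, I'll recommend keeping cysK and removing the γ-lyase.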